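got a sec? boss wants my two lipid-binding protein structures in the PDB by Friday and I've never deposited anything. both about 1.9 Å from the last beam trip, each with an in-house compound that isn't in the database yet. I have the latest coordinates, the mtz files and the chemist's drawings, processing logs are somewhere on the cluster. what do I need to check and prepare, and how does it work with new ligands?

Submitting by Friday is realistic, and new ligands are routine. You deposit through wwPDB OneDep, one entry per structure, and get the PDB codes on submission, with annotation following later. Today, run both models and their data through the wwPDB validation server, since anything needing more refinement will take the longest.

In the reports, look at clashes, geometry outliers, ligand fit and whether the R factors match yours. Check each compound against an omit or polder map, especially as lipid pockets often hold co-purified fatty acids, PEG or detergent that can pass for your ligand.

Ask the chemist for a SMILES string with stereochemistry for each compound, and confirm it matches what you built. Keep a placeholder residue name such as LIG, and have your restraint CIFs handy. OneDep searches for a match, you supply the SMILES or drawing when it finds none, and the annotators assign a new code. Check their bond orders and stereocenters when the files come back.

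Upload coordinates as mmCIF, which Phenix and Refmac can write or pdb_extract can prepare, along with the MTZ from that same refinement, including the measured data and free R flags. Find those logs now, because you need resolution limits, completeness, multiplicity, I/sigma, Rmerge or Rmeas and CC1/2, overall and for the outer shell. Search for aimless.log or CORRECT.LP, or try the synchrotron's database if you used its automatic processing. You'll also need the full construct sequence including tags and disordered residues, source organism, expression host, crystallization conditions, beamline, date, wavelength, detector, software, search model and biological assembly.

Get the author list, funding details, ORCID and release choice from your boss. Above all, ask whether the compounds are cleared for disclosure, since release can compromise a patent. I'd choose hold until publication, which lasts up to a year. Finish one entry first, then let OneDep copy its details into the second.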